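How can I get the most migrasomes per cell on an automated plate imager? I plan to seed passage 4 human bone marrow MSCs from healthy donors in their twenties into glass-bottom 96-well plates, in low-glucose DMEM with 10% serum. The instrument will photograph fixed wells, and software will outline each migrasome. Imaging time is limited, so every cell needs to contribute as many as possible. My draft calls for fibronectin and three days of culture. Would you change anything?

I would change the coating first. Use poly-L-lysine at 5 µg/cm², which is 1.5 µg for a well with 0.3 cm² of glass. At 24 hours, MSCs like yours carry more migrasomes each on it than on fibronectin, laminins, collagen IV or uncoated glass. Fibronectin is customary because crawling cells leave the fibres on which migrasomes grow, but an MSC can also leave them just by retracting its edge.

Then fix at about 24 hours. On fibronectin, waiting until day three gives you fewer per cell and more detached ones. The ideal time on poly-L-lysine has yet to be worked out, but one day is when it is known to be ahead. Stay with glass plates, since the gain may not carry over to plastic.

On the first plate, include wells with fibronectin at 5 µg/cm². Stain with fluorescent wheat germ agglutinin, and confirm with TSPAN4 that the outlined swellings are migrasomes, using the fibronectin wells as the positive control. Score at least 50 cells per coating and repeat with an independent culture. Run the remaining plates on poly-L-lysine if it comes out higher, and on fibronectin otherwise.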